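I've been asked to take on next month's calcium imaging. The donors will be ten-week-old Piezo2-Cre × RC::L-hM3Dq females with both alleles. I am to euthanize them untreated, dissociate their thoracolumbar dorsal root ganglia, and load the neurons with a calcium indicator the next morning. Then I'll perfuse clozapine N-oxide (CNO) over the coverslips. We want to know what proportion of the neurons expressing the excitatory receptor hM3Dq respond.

Females of this genotype and CNO make me stop and think. In young adults of this cross, a routine intraperitoneal injection of 1–3 mg/kg is fatal to females, though not to males, and even a small spinal injection makes females struggle to breathe. If I were dosing live females, I would have to redesign the experiment.

But where does the drug go in my protocol? It goes into a recording chamber, a day after the donor has died. Whichever cells are behind the breathing trouble, no living mouse will have her receptors activated. I have no reason to substitute males or to restrict expression with a virus.

What I need is an ordinary imaging session. I'll identify receptor-expressing neurons by their mCherry tag, record a baseline, apply vehicle and then CNO, and finish with high potassium to identify viable neurons. For each donor, I'll divide the tagged, viable CNO responders by all tagged, viable neurons, using a response threshold fixed beforehand. I'll reserve the females and use our usual bath concentration.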